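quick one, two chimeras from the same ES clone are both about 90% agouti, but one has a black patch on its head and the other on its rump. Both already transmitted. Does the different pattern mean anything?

No, the position of the patch doesn't mean anything. Assuming the usual agouti ES cells in a black host, it just marks where some host-derived cells ended up in the skin. The two populations mix and spread differently in every embryo, so chimeras from the same clone routinely have different patterns.

Coat contribution is only a rough guide to the chance of germline transmission, and both of yours have already passed that test. The patches won't be inherited, and offspring from either chimera can be treated as the same line because they come from one clone.

Carry on breeding from whichever is more productive, and keep the other as a backup until you have a few confirmed carriers of each sex. Do genotype the pups, since agouti in a cross to C57BL/6 shows that they came from the ES cells, but only about half will carry a heterozygous autosomal targeted allele. If your cells are a line such as JM8A3, which is heterozygous for agouti, genotype the black pups too, because they can also be carriers.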